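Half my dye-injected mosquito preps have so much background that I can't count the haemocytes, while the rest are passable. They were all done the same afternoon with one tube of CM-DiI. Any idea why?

My first suspect is variable tissue damage during injection or dissection. CM-DiI can brightly stain torn tissue, particularly flight muscle, so one tube can give very different preps. The other good candidate is the working dilution ageing, because the dye comes out of solution quickly in PBS. Uneven injection volumes or rinsing come third.

The look of the bad preps should separate these. Bright strands or blocks near the thorax or the needle wound mean damage. Specks without nuclei and weakly labelled cells mean precipitate, especially if the later injections were worse. An even haze suggests excess dye or poor washing.

Next time, mix small batches of about 75 µM dye with Hoechst from fully dissolved DMSO stock, and use each within a few minutes. Inject a consistent 0.1 to 0.2 µl shallowly with a fine needle, and leave for 20 minutes. If you need the thorax or first abdominal segment, count there through the intact cuticle first, since fixing and rinsing may not stop cut flight muscle staining. Then inject formaldehyde and wait 10 minutes before cutting, staying clear of the flight muscle and rinsing in fresh PBS for each animal. Photograph a few before dissection, since background that appears only afterwards points to the cutting. Include a buffer-injected control for autofluorescence.

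For the existing slides, confocal sections may rescue the counts if you score only red cells with a nucleus. Exclude obscured regions, as recording them as low counts would bias your results.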